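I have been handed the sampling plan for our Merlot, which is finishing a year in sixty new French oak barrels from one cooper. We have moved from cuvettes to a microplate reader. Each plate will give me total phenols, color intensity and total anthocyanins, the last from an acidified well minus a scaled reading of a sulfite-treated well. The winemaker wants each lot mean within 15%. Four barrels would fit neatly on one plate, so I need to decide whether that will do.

Four should cover phenols and color, whose between-barrel coefficients of variation (CVs) run near 3%. Anthocyanins obtained by this subtraction can reach 30–50% despite matched barrels, and microplates leave the subtraction unchanged. Solving n = (t × CV/15)² at 95% confidence with a provisional 37%, I need about 26 barrels. Before sampling dozens or dropping anthocyanins, I will pilot liquid chromatography or the pH-differential assay alongside ours on the same barrel samples. They can give 3–10% in other wines, though evidence is thin and the reason unknown. At 10%, I would need five.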